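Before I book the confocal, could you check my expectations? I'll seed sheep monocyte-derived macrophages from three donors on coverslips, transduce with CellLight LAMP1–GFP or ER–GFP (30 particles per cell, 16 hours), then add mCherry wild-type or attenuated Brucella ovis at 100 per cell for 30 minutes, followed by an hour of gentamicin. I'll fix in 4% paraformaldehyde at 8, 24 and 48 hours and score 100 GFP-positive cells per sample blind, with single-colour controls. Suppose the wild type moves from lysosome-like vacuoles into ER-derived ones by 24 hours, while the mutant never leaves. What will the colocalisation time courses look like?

Let's start with what our scored cells have experienced that ordinary macrophages haven't. CellLight uses baculovirus, which can trigger innate responses and alter uptake or killing. Both strains meet the same pretreatment, but that needn't cancel perfectly, because only the wild type has an escape route to lose. Still, activation would have to block most escape to erase our contrast. A change in bacterial numbers or timing seems more likely, and an untransduced, antibody-stained coverslip would reveal it.

We are also selecting GFP-positive cells, and baculovirus often labels primary macrophages poorly. That selection applies to both strains, so it mainly threatens our yield. As a rough example, labelling 1% of 100,000 cells leaves 1,000 candidates, only some infected. We should check one coverslip per marker before booking, and use antibodies if labelled cells are too scarce.

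Finally, ER–GFP fills much of the cytoplasm, so chance overlap will give even the mutant a nonzero score. Scoring marker rings around bacteria in single optical sections should keep this below the real difference.

Given the trafficking you describe, we expect both strains to show high LAMP1 and low ER association at 8 hours. The wild-type curves should cross by 24 hours, with LAMP1 falling and ER rising, and remain separated at 48 hours, with a minority still LAMP1-positive. The mutant should stay high for LAMP1 and near background for ER throughout, probably with fewer intact bacteria left to score at the end.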